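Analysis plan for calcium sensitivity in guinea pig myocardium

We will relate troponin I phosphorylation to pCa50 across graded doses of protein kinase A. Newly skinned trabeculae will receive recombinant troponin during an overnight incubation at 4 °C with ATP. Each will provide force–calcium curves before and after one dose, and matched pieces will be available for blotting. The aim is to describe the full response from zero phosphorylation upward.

The zero point will be defined by phosphatase treatment after exchange. Exchange alone may leave more than half of troponin I carrying phosphate, probably because endogenous kinases act on it overnight. Treating that state as zero would cut off the start of the response.

Immediately before baseline recording, trabeculae will be washed free of ATP and EGTA and held for one hour at room temperature in rigor buffer containing 1 mM MnCl₂ and 3,000 units/mL lambda phosphatase. Three washes of ten minutes in relaxing solution will follow.

Support for this approach is sparse and comes from rats. We will therefore quantify fresh, exchanged, treated and time-matched samples without added kinase on Phos-tag blots. Phosphate per molecule will be calculated as (1P + 2 × 2P)/(0P + 1P + 2P), using the intensities of bands with zero, one and two phosphates. Acceptable baselines must fall below 0.1.

The outcome will be each trabecula's pCa50 change from its treated baseline. We will not attribute it solely to troponin I, because both enzymes have other myofilament targets.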